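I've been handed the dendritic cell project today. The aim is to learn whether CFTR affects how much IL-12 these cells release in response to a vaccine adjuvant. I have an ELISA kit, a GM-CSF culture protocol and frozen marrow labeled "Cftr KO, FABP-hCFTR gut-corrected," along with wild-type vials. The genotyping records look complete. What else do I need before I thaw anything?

I need different marrow. Macrophages from this strain express the human CFTR intended for its gut, and GM-CSF cultures contain macrophages. I don't know whether the dendritic cells express it too, so unchanged IL-12 wouldn't rule out a role for CFTR. I'll request transgene-free nulls and wild-type littermates. Genotypes won't tell me what is expressed, so I'll test the differentiated cells by RT-PCR for both mouse and human transcripts, then with an antibody recognizing both proteins. The frozen stock is usable only if the cells I study prove negative.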